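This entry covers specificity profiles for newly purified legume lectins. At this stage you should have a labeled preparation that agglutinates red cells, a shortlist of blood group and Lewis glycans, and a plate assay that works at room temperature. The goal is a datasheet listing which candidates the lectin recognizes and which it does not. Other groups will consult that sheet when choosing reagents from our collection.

A panel built on a single carrier looks tidy, but it can miss a ligand and make the lectin seem more selective than it is.

1. Buy each candidate as both a polyacrylamide and a human serum albumin conjugate, along with both plain carriers. This is the essential step, because differences in spacer, core sugars, density and adsorption can decide whether binding occurs. Flag candidates lacking a second form.
2. Log each full structure, spacer and loading. Choose products with the precursor chain where possible, since a truncated epitope may be insufficient.
3. Coat both forms in neighboring wells at about 10 µg/ml and verify the coating. This excludes empty wells, but does not prove that the lectin can reach the glycan.
4. Titrate the lectin at room temperature and at 4°C, because weak interactions may appear only in the cold.
5. Subtract the matching plain carrier and rank glycans within that carrier. Comparing across carriers confuses the sugar with its presentation.
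6. Test phenotyped secretor and nonsecretor saliva, since natural presentation may reveal binding that conjugates miss. Saliva contains many glycans, so it supports an assignment without proving it.
7. Establish that positives are specific by preincubating the lectin with soluble conjugate, initially near 400 µg/ml, using a non-binding conjugate as a control. Alternatively, remove the key sugar enzymatically and verify its loss, as blood group A can shield the H fucose from fucosidase.
8. Enter any reproducible, specific signal as binding, giving carrier and temperature. Show discordant carriers separately as "presentation-dependent", because averaging hides the difference.
9. Enter "no detectable binding" only after both carriers fail at both temperatures with working controls. Use "unresolved" for single-carrier negatives and those that saliva contradicts, so that readers do not rely on them.

Direct evidence for carrier effects is sparse and does not establish either carrier as generally better. Your paired wells are the check for each new lectin.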